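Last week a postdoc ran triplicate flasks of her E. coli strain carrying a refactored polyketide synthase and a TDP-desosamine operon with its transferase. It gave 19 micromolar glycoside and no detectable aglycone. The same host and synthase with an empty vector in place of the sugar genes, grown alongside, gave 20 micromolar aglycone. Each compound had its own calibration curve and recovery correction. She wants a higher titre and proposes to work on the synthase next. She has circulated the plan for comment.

The usual reading is that an absent aglycone peak points to the synthase as the limit, and its flaw is that conversion alone says nothing about lost production. Sugar genes can sharply reduce total polyketide output while the remainder is fully glycosylated. When that happens, deleting the host pathways that compete for the TDP-sugar precursor can bring a gain of around tenfold.

Her empty-vector flasks show that this has not happened here. The test is glycoside plus leftover aglycone, divided by the aglycone made without sugar genes, in molar units. For her, that is (19 + 0) / 20, or 0.95. She has already accounted for differences in detector response and extraction, so the ratio can be taken at face value. There is almost no lost output to recover, and her plan should go ahead.

First, she should add an editing thioesterase and try several expression levels, since the amount needs tuning. Second, if refactoring replaced the native docking domains, she should restore them in a separate construct. Gains of less than twofold apiece are a reasonable expectation, although those sizes come from limited evidence and may differ for her synthase.

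Third, she should grow each variant beside its parent in biological triplicate. She should keep her separate calibrations and recovery checks, and dilute any sample that exceeds the standard curve. Fourth, she should pick winners by absolute glycoside titre, combine the helpful changes and test the combination in the same way.

Finally, she should repeat the empty-vector comparison with the improved synthase, because a faster synthase may outrun a sugar supply that is adequate today. A ratio that drops well below one, or aglycone that starts to accumulate, would be a reason to revisit sugar metabolism. On her present data, the synthase is the right place to spend the effort.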